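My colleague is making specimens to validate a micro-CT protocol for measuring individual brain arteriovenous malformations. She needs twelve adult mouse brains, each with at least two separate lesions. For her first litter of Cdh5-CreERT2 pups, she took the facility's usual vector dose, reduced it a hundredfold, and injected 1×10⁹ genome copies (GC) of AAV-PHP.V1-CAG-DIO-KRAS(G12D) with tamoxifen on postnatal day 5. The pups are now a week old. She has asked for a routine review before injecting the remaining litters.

The dose is about thirty times too high for her purpose. The facility's figure is designed for widespread transduction, so even a hundredth of it starts far too many lesions. She should expect nearly 60 per brain and reduced survival. The injected litter needs close monitoring with veterinary staff and is better suited to an endpoint within two weeks of injection.

For the other litters, I recommend these steps.

1. Derive the dose from the count. Mean lesions per brain are approximately dose/(1.6×10⁷ GC), so 3×10⁷ GC gives about two and allows survival to adulthood.

2. Test the lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC, recording lesion number, spacing and survival to scanning age. The proportionality is only loosely established. Recalibrate after any change of lot, injection age, capsid, promoter or mouse background.

3. Prepare 3×10⁹ GC/mL in PBS containing 0.001% Pluronic F-68. A 1×10¹³ GC/mL stock needs a 1:100 dilution, a 1:10 dilution, and finally three volumes added to seven of diluent.

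4. Anaesthetise the pups on day 5 and inject 10 µL retro-orbitally. Give 100 µg tamoxifen in corn oil under the skin during the same session, since the dose assumes this timing. Include Cre-positive controls given empty vector and tamoxifen.

5. Budget for unsuitable brains. With Poisson counts averaging 1.9, about 57% have two or more lesions. If 80% of mice survive, she needs 12/(0.8 × 0.57), rounded up to 27 Cre-positive pups, with a margin added and the assumptions updated from her pilot.

6. Scan entire brains, because lesions are unpredictably placed and may measure just 300–500 µm. Verify feeding arteries and draining veins in a subset by latex infusion and clearing.

7. Examine the spinal cord and spleen for bleeding. If dozens of lesions appear or pups die around weaning, cut the dose at least tenfold.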